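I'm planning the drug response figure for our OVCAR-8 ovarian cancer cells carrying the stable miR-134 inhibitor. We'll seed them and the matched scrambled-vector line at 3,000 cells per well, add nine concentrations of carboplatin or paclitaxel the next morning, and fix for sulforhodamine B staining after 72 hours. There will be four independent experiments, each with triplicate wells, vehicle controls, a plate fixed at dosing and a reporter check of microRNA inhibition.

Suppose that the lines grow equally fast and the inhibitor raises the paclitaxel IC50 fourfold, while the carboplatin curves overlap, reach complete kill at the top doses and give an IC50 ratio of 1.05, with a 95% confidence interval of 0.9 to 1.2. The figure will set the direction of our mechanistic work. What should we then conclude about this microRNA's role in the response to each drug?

The fourfold shift, in lines that grow equally fast, supports the conclusion that inhibiting miR-134 makes these cells resistant to paclitaxel. For carboplatin, I would first ask whether 72 hours is long enough for a difference to appear.

Carboplatin forms DNA adducts slowly, and damaged cells can remain arrested and attached for days before dying. Sulforhodamine B stains their protein just as it stains that of cells that will recover. Two lines could therefore give the same curve on day three and have quite different fates. Your narrow interval shows only that the early measurement is precise, and complete kill at the top doses says little about delayed death near the IC50. Paclitaxel acts differently, so its shift cannot validate the timing.

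Report that no carboplatin difference was detected at 72 hours, and leave the microRNA's role in that response open. Before steering the mechanistic work toward paclitaxel alone, run 72-hour and 120-hour carboplatin exposures side by side, adding lower doses and seeding so that vehicle wells keep growing throughout.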